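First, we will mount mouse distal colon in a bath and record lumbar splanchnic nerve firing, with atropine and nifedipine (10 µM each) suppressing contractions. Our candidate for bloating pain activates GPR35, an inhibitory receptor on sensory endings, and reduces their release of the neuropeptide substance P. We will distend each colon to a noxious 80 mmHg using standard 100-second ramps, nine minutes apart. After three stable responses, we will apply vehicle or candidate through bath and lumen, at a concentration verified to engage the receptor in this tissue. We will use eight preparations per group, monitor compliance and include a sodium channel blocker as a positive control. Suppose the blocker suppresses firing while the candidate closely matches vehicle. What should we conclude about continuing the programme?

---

A sodium channel blocker silences axons whatever is driving them, so its success shows that the recording can detect lost firing. The candidate has a narrower job, reducing substance P release. Would firing in this preparation depend on substance P in the first place?

Stretch opens mechanosensitive channels in the endings directly, with no peptide required. Substance P adds to that response by sensitising afferents, recruiting mast cells and contracting smooth muscle. No inflammation or sensitising stimulus is described here, and three stable responses suggest that repeated distension is not building up sensitisation. There may be little peptide-driven firing to remove. The candidate could then suppress release exactly as intended and still match vehicle, whereas bloating pain in patients often involves hypersensitivity to ordinary distension.

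Do the bath drugs narrow the test further? Both groups receive them, so they do not bias the comparison, but a contracting gut has a route to pain that this one lacks. Nifedipine blocks the calcium entry that muscle needs, largely removing any firing caused by substance P-driven contraction. That leaves the result even more dependent on direct stretch sensing.

Could the drug simply have failed to reach its target? Delivery from both sides at a concentration verified in this tissue makes that unlikely. Altered wall stiffness might mask an effect, but compliance is monitored. And are eight preparations enough? They could miss a small change, although stable baselines help, and more preparations would not restore a mechanism that was never active.

The null result would argue against an effect on baseline noxious mechanosensation, but I am fairly confident that stopping on it would risk discarding a useful drug. Continue to one decisive experiment in colons sensitised by a stimulus that releases substance P, such as a TRPA1 agonist, using an NK1 antagonist to confirm that the extra firing depends on the peptide. If the antagonist works there and the candidate does not, stopping would be well founded.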